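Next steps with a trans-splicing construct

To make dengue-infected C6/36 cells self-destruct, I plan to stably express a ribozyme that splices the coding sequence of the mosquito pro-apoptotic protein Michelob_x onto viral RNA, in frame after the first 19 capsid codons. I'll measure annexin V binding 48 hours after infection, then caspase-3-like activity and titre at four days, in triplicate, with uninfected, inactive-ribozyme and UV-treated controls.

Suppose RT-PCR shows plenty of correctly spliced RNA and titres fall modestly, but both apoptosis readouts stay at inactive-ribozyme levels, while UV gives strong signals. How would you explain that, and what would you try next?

I start with what each signal requires. RT-PCR detects joined RNA, whereas annexin binding and caspase activity require a working death protein. UV shows that the cells and assays can respond. Since splicing itself destroys viral genomes, titres could fall modestly with no killing at all.

Could I have missed the deaths? Detached cells can be lost, but substantial killing should leave some trace at one of two time points, particularly while spliced RNA remains plentiful.

So I look at the protein. Translation starts in capsid, putting 19 extra residues ahead of Michelob_x. An effector such as truncated Bax, which acts through membrane insertion, could tolerate that. Michelob_x, however, is a Reaper-like antagonist of inhibitor of apoptosis proteins (IAPs). Its initiator methionine must be removed to expose an N-terminal alanine, whose free amino group docks into the IAP binding groove. Even a short extension should largely abolish that interaction.

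My explanation is therefore that splicing works but yields an inactive fusion, with the titre reduction coming from RNA cleavage. I would first express native Michelob_x and the exact capsid fusion in C6/36 cells, using C-terminal tags to check expression and expecting only the native form to kill efficiently. Then I would insert ubiquitin between the capsid residues and the alanine of mature Michelob_x, so that cellular deubiquitinases release the correct N-terminus. A 2A peptide would leave an unsuitable proline. Alternatively, I would switch to truncated Bax.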